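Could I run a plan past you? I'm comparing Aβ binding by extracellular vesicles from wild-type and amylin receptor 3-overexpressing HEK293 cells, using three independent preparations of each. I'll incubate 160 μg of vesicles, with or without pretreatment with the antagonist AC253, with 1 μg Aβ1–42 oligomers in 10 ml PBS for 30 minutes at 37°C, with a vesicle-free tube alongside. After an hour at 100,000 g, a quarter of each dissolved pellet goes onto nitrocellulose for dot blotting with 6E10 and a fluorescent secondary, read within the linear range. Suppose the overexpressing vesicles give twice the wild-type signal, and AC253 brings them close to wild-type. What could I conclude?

The obvious reading is that amylin receptor 3 on the vesicles binds Aβ oligomers: more receptor brings more Aβ into the pellet, and blocking the receptor removes the extra.

What could undo that? The 6E10 epitope is also present in amyloid precursor protein and its C99 fragment. HEK293 cells make the precursor, vesicles can carry it, and a dot blot doesn't separate proteins by size. If overexpression happened to load more precursor into the vesicles, you could see a higher signal with no extra binding at all.

But then I have to explain the AC253 result. You're adding the antagonist to vesicles that have already been isolated, so treated and untreated samples from one preparation contain the same precursor. A receptor antagonist has no plausible way to strip out a membrane protein, or hide it from the antibody in a dissolved pellet, on a scale that halves the signal. If precursor accounted for the doubling, the doubling would survive AC253, and in your scenario it nearly disappears. Precursor could contribute to the baseline in both kinds of vesicle, but a shared background would make your twofold ratio an underestimate of the difference in binding.

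As for Aβ sedimenting by itself, your vesicle-free tube measures that, and you can subtract it. Equal vesicle input and reading within the linear range make the remaining comparison fair.

So the obvious reading holds. If the pattern is consistent across your three preparations, you can conclude that overexpressing amylin receptor 3 increases Aβ1–42 oligomer binding to the vesicles, and that the increase is largely blocked by AC253, as expected for binding mediated by that receptor.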